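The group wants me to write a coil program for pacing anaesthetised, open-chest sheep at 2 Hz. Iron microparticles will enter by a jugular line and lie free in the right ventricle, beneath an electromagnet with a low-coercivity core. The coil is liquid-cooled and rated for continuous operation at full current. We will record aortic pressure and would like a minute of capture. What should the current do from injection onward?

Overheating would ordinarily be the first concern, but the continuous rating disposes of it.

The awkward part is that my actuator is untethered in a flowing stream, which invites me to grip it all the time. Yet gripping a projectile takes away its flight. If the target responds to an abrupt arrival, better retention can mean worse stimulation.

Here blood supplies the stream, and the grip would be current between beats, or pulses stretched over most of the cycle. Both keep particles in rat hearts while leaving pacing close to nil, probably because the iron never loosens enough to rush back at the wall. For sheep this remains a suspicion, but a program built around retention could make the whole method appear useless in a large heart.

I'll therefore keep the field entirely off for most of each cycle and allow some loss. Collection comes first, under steady current during injection and for 30–60 seconds afterward. The rat values of about 0.2 T and 42 T/m at the particles are only a starting point. Next I'll try square pulses at twice that current, 50 ms on and 450 ms off, putting the slower rate's extra time into the gap. I'll confirm zero current on the oscilloscope and count synchronized aortic beats in a pilot. Washout may matter less in a bigger ventricle, but if capture fades before the minute is up, I'll shorten the recording and keep the full release.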